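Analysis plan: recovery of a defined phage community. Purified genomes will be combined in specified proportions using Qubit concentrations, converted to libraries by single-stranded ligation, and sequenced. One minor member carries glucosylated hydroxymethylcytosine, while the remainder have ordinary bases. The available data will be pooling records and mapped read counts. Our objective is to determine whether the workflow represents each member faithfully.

Nominal proportions will not serve as the benchmark, because Qubit apparently underestimates DNA with this modification about threefold. Ligation largely preserves the resulting surplus, whereas multiple displacement amplification would severely deplete this genome. We will multiply its recorded mass by 3, leave the others unchanged, and divide each by the new total. Recovery at roughly two to three and a half times nominal will provisionally be attributed to quantification. Because the multiplier rests mainly on T4, we will verify it by dividing the clean stock's absorbance-to-Qubit ratio by that of the ordinary stocks.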